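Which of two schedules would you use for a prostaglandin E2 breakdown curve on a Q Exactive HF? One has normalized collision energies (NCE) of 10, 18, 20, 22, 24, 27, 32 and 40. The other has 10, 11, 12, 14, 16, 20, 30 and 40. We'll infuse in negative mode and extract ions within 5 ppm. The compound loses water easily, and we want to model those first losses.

The second schedule stakes most of its points on small adjustments beside the instrument's minimum. Controls can have a dead zone there, within which turning the dial changes nothing measurable.

If that covers 10 through 16, your eight settings shrink to four distinct conditions, too few for a four-parameter curve. Much of the water-loss behaviour could also pass unseen between 20 and 30.

Mediator curves on the HF are indeed often level below about NCE 18. An energy floor is one possible reason, and you shouldn't assume that a fragile compound is exempt. Take the first schedule, after checking replicates at 10, 18 and 20. Add lower points only if 10 and 18 differ, and shift the cluster upward if all three agree. Trust the fits only above the edge. If a water-loss fragment already exceeds the precursor on the plateau, report that crossover as unresolved.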